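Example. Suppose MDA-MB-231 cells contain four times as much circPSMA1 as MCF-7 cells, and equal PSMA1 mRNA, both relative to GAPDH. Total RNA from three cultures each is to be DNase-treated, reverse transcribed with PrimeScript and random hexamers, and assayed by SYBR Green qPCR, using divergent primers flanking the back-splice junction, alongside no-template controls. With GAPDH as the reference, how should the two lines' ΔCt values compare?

Divergent primers point away from each other on linear PSMA1 cDNA, so they cannot amplify it exponentially. Back-splicing joins a downstream exon to an upstream one, making the primers face each other across the junction. Random hexamers copy the circle even though it lacks a poly(A) tail.

Could linear transcripts still contribute through mispriming or template switching? Such products would have to rival the true junction product in abundance to distort the comparison. They are normally rare, and with PSMA1 mRNA equal in the two lines, they would not create a difference. DNase removes genomic template, and the no-template controls reveal primer dimers. The signal should therefore track the circle.

Define ΔCt as Ct(circPSMA1) minus Ct(GAPDH). At close to 100% efficiency, product doubles each cycle, so four times as much template reaches threshold two cycles earlier.

The ΔCt for MDA-MB-231 should be about two cycles lower than that for MCF-7. For illustration, if MCF-7 gives 12, MDA-MB-231 gives about 10, making ΔΔCt −2 and relative abundance 2² = 4.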